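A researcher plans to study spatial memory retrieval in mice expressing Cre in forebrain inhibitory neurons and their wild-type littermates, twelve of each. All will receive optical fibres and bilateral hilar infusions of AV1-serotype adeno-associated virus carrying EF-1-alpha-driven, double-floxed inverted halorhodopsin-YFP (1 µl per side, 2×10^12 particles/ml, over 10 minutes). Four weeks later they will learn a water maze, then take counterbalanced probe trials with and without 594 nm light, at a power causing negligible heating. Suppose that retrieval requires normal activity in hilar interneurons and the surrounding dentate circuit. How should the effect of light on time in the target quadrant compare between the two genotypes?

We can begin with what the double-floxed switch was built for: tissue where only the chosen cells contain Cre, and where a backwards gene makes essentially no protein. Our wild-type littermates have no Cre, so they should meet that requirement.

Could the construct leak anyway? A small fraction of genomes can recombine during vector production, and trace expression matters when the payload is an amplifier such as a recombinase. Halorhodopsin, though, moves one chloride ion per cycle, so silencing needs abundant protein in many cells. At our ordinary dose of 2×10^9 particles per side, sparse, faint leak is unlikely to change behaviour. Wild-type sections examined for YFP will show its extent.

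We might also wonder whether visible light distracts the mice. Both genotypes receive it, however, and heating is negligible, so it should not create a difference between them.

We therefore expect a genotype-by-light interaction. In Cre mice, light should inhibit hilar interneurons, disturb dentate activity and reduce target-quadrant time towards the 25% chance level. Wild-type mice should keep their preference with or without light, and the genotypes should perform similarly with it off.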